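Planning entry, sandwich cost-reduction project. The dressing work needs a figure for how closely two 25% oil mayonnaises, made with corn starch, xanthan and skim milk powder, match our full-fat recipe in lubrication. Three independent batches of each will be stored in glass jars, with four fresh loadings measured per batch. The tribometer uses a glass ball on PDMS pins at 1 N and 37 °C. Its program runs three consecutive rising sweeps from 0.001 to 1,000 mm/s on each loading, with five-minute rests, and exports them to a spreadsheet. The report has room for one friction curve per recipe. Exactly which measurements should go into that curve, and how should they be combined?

Picture one spoonful on its way through the test. It leaves the glass jar essentially unchanged, is loaded onto the pins and warms to 37 °C. As the first sweep begins, its droplets and any starch and xanthan network are still close to what someone would eat.

By the end of that sweep, it has been sheared at up to a metre per second. Droplets may have merged, starch granules may have broken, and some material may have been flung from the contact. It then sits warm for five minutes. Xanthan can recover during the rest, but merged droplets will not divide again, and oil or protein may remain on the PDMS. The second and third sweeps therefore measure a sample with a different history. They might agree beautifully because each recipe has left a similar oil film, hiding the difference you want to measure.

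There is a reasonable argument for dropping the first sweep, since it includes the contact settling in. However, that would discard your only measurement of fresh mayonnaise, and every recipe has the same start, with four loadings to average out seating variation. The clearest start-up effect comes at the very lowest speeds, where the pins may flex before the ball slides. That initial climb does not describe sliding lubrication.

Finally, count what is independent. Four loadings tell you how repeatably you measured one batch, whereas three batches tell you how repeatably you made the recipe. Treating all twelve as independent would overstate your precision.

Use only the first sweep from each fresh loading, omitting the initial pre-sliding region with one cutoff for all recipes. At each speed, average the four friction coefficients within each batch, then plot the mean and standard deviation of the three batch means against logarithmic speed. Later-sweep damage is an unproven risk, but I am fairly confident this best represents the mayonnaise as eaten.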